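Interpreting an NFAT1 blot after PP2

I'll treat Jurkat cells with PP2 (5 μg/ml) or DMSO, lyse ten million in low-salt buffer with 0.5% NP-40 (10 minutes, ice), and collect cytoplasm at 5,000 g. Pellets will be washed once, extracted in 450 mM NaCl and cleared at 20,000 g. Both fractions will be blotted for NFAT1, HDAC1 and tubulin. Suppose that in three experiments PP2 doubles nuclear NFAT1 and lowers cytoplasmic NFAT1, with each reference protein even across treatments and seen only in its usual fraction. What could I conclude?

Low-salt lysis with 0.5% NP-40 releases cytoplasm while leaving nuclei largely intact, and 450 mM NaCl then extracts most transcription factors, including NFAT1. The procedure therefore suits the question. A nuclear gain paired with a cytoplasmic loss is the pattern expected of redistribution, whereas a simple increase in expression would tend to raise both.

One possible artifact is cytoplasmic carryover. Most NFAT1 in resting Jurkat cells is cytoplasmic, so modest contamination after a single wash could inflate a small nuclear signal. To explain this result, however, carryover would have to be consistently greater with PP2 and large enough to deplete the cytoplasmic signal. That should bring tubulin into the nuclear fraction, and none is seen. Even HDAC1, confined to the nuclear extract, likewise argues against unequal nuclear recovery or rupture.

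A second possibility is that PP2 changes how well nuclear NFAT1 is retained during lysis, which the reference proteins would not fully report. This would require about half of the nuclear NFAT1 to leak from control nuclei while PP2 prevented that loss. Some leakage is possible with detergent, but nothing here points to so large and selective a difference, and a shift in localization is the simpler explanation for a protein that normally shuttles between these compartments.

The supported conclusion is that, under these conditions, PP2 shifts NFAT1 from the cytoplasm to the nucleus, roughly doubling the extractable nuclear pool relative to DMSO. The cytoplasmic signal need not halve, because the starting pools differ in size. The blot does not by itself establish increased NFAT-dependent transcription, distinguish faster import from slower export, or identify the responsible kinase, since PP2 at about 17 μM can act beyond the Src family.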